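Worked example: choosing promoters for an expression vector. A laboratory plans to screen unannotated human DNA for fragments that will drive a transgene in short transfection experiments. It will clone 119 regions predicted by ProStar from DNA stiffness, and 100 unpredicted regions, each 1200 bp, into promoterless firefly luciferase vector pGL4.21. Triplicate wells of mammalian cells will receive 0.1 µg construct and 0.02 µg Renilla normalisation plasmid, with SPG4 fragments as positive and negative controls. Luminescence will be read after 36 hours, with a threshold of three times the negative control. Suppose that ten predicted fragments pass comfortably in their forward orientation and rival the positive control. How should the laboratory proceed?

I start with what the laboratory needs, which is a piece of DNA that drives a transgene from a plasmid for a day or two. The screen measures almost exactly that, since it reads expression from a transiently transfected, otherwise promoterless vector at 36 hours.

My first thought is that plasmids lack native chromatin and methylation, so some of these fragments could be silent at their own genomic locations. That is quite possible, and it would matter if the aim were to annotate human promoters. Here, though, the fragments will be used in plasmids, under the conditions in which they passed. Even if all ten were silent in the genome, the choice would be the same.

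I also wonder whether a threshold of three times the negative control could admit artefacts, such as background transcription from the vector or a ratio inflated by low Renilla. That could account for a borderline hit. These ten pass comfortably and rival the positive control, however, and the negative control shares their backbone. Renilla would have to fall severalfold with those particular constructs to create the result, which is unlikely and would be obvious in the raw readings. Activity in the forward orientation is all that is required, because the laboratory chooses the orientation when it builds the vector.

I would therefore take the ten forward as working promoter fragments for transient expression. I would rank them by normalised activity, verify the sequences of the best few, and clone each intact 1200 bp fragment in the same forward orientation ahead of the intended transgene. I would then confirm expression in the intended cells, alongside the promoter the laboratory would otherwise use, and choose the one giving the desired level. There is no need to establish activity at the native loci first.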